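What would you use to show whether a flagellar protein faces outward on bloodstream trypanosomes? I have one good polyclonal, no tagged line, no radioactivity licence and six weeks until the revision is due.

I'd use surface biotinylation of live cells, followed by streptavidin pulldown and a western with your polyclonal. The small reagent can reach proteins that the VSG coat hides from antibodies, and three repeats should fit into three or four weeks.

Wash about 100 million cells three times in ice-cold PBS with 10 mM glucose, pH 7.8 to 8, to remove serum. Label with freshly dissolved sulfo-NHS-SS-biotin at 0.5 mg/ml for 15 to 20 minutes on ice, quench with 50 mM Tris and wash. Lyse in RIPA buffer with protease inhibitors, capture on streptavidin beads and elute in reducing sample buffer. Check beforehand that your protein dissolves, as many flagellar proteins pellet with the cytoskeleton. If it doesn't, heat in 1% SDS without reductant and dilute tenfold into Triton buffer.

Blot the input, unbound and bound fractions, with VSG or ISG65 as the positive control and BiP and PFR2 as internal controls. Include a sample without biotin and one lysed before labelling, to show that your protein can be labelled at all. Leaky cells are the main source of false positives, so aim for over 95% excluding propidium iodide after labelling.

Alongside this, incubate live cells with the antibody for 30 minutes on ice, trying 1:50 and 1:200, then wash cold and fix before adding the secondary. Compare with pre-immune serum, permeabilised cells and an anti-PFR control. Keep everything cold until fixed, because warm trypanosomes clear bound antibody within minutes. A flagellar line shows both exposure and location, but a blank could simply reflect VSG shielding.

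To cover that, also fix chilled, washed cells in 3% formaldehyde for 10 minutes on ice, and a parallel sample at 37°C, then stain each with and without 0.1% Triton. Warm fixation can hide proteins beneath the coat even with Triton, probably by cross-linking VSG over them. Staining that needs cold fixation but no detergent, while PFR stays dark, suggests an outward-facing, shielded epitope. Not every protein may behave this way, so use it to support the biotinylation.

If those results are ambiguous, treat live cells with trypsin at 10 to 100 µg/ml for 5 to 15 minutes, stop with soybean inhibitor, and look for loss of your band while internal controls stay intact. This is particularly useful if the exposed region has few lysines. I'd only take on immunogold if the reviewer specifically asked for it.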